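A light-activated drug analogue can go on labelling a real binding site despite a large excess of the drug itself. With weak, greasy drugs, the analogue may bind more tightly, or both may fit. Accepting only sites where labelling is blocked therefore leaves the map incomplete.

In metabolite mass spectrometry, a default intensity filter can retain a compound's main ion while deleting its weaker relatives, without which software cannot infer its mass. In each case, the output looks respectable because the real things that failed the rule are no longer on view.

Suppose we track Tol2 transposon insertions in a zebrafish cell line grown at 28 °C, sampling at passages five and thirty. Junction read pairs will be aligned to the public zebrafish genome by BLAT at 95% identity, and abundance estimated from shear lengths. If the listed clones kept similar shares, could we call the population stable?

The identity requirement corresponds to those two filters, and an insertion in a divergent flank to the real case they exclude. Its reads would be rejected together at both passages. It could expand enormously while the visible clones, divided by their own total, appeared unchanged.

Stability would therefore be unproven. In vector-marked cell lines, a 95% cutoff can hide a dominant site, probably through reference differences, and shear counts compress large clones even after correction. To learn whether this applies in zebrafish, remap with BWA-MEM without the cutoff, requiring good mapping quality, three exact genomic bases at the junction and 60 aligned bases. Test both pipelines on known clones. Verify newly appearing sites by junction PCR, and size them by raw reads or, preferably, unique molecular identifiers in fresh libraries.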